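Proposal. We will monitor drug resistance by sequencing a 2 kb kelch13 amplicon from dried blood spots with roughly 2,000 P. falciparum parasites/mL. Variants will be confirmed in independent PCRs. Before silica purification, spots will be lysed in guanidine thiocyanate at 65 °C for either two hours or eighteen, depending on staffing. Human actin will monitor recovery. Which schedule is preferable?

Review. Polymerase errors are the customary objection, but independent confirmation covers them.

My concern is the ninefold extension of a harsh step, since a treatment that helps in moderation can harm in excess. Heat used to trigger DNA replication in fly glands synchronises nuclei better at 35 °C than at 37 °C, probably because recovery from the stronger shock is uneven.

Eighteen hours is your stronger shock. For unexplained reasons, overnight lysis can make scarce parasite DNA undetectable while actin improves. You would risk losing genotypes and blaming the primers.

Take the two-hour option, which helps this long amplicon, and do not extend it. Bind, wash and elute immediately, or keep the spots dry until staff are free. Include a low-density positive and a blank per batch, and assess any modification by kelch13 amplification, because human DNA can mask parasite loss.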